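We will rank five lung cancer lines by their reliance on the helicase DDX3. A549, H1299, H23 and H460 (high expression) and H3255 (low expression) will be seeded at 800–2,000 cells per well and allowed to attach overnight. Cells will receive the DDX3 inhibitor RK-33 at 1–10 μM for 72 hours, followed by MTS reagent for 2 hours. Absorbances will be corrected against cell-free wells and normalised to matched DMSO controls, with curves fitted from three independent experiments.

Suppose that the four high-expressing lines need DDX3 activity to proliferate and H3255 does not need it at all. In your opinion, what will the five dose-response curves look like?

RK-33 is designed to occupy the ATP-binding site of DDX3 and block its helicase activity. MTS is reduced to a coloured product by metabolically active cells, so absorbance after 72 hours mainly reflects how many living cells have accumulated. A line that needs DDX3 will divide less, or die, as the dose rises. Normalising each line to its own DMSO control accounts for differences in seeding number and baseline dye reduction.

Because the readout is metabolic, one might ask whether micromolar RK-33 could lower it by uncoupling mitochondria or blocking respiration independently of DDX3. To change the pattern, that action would have to be substantial at 10 μM or below, and nothing given here suggests that it is. A general mitochondrial poison would also be expected to affect H3255, so the panel already contains a useful check. Any metabolic decline that follows from inhibiting DDX3 itself belongs to the response being measured. The possibility gives no good reason to alter the prediction.

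I therefore expect four falling curves and one nearly flat one. A549, H1299, H23 and H460 should start near their control values and decline with dose, roughly sigmoidally against log concentration, as inhibition takes hold. They need not reach zero, since arrested cells still reduce MTS, and a tenfold dose range may not capture both plateaus. H3255 should stay close to 100% of control throughout.

The four dependent lines will probably differ somewhat in midpoint and depth, but their order cannot be predicted from high expression alone. Report an IC50 for each curve that crosses 50%, and give H3255 as greater than 10 μM without extrapolating a fit. The main result should be a clear separation, with the four high expressers sensitive and H3255 ranked last.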